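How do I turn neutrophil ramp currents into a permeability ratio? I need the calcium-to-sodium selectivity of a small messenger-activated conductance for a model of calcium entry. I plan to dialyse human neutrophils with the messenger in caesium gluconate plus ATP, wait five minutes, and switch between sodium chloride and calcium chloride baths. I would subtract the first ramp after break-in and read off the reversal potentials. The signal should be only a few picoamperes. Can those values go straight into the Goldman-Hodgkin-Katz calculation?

Not with that protocol, because your difference current will include an anion current. In neutrophils dialysed with ATP, the "swelling-activated" conductance grows after break-in, even in a slightly hypertonic bath. With chloride it reaches tens of picoamperes or more near +100 mV within five minutes. Your first ramp precedes that growth, so subtraction leaves it in, and you would calculate selectivity from the reversal potential of a mixture. Gluconate is itself about one-sixth as permeant as chloride.

Since you must deliver a messenger, perforated patch is unsuitable. Do this instead.

1. Use gluconate in place of chloride in both baths, and for most of the pipette chloride. Gluconate binds calcium, so determine the free calcium activity.
2. Hold pipette ionic strength at 154 mM. Lowering it to a third makes the anion current about four times larger.
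3. Add 100 µM NPPB to each bath. That concentration inhibits the current in chloride, while its use in gluconate comes from bench experience without a controlled comparison.
4. Confirm that NPPB spares your messenger-activated current.

If you would like to leave the blocker out, first record several cells in the gluconate solutions with NMDG replacing permeant cations, keeping osmolarity and ionic strength the same. Suppress proton current with 100 µM free zinc, allowing for gluconate binding. Run your ramps from break-in for the whole recording period. If growth is negligible against your few picoamperes, omit NPPB. Otherwise compare it with vehicle, and retain it if it removes the growth. This reveals contamination but does not tell you its source. If the growth survives, you will need perforated patch and a way to activate the channel from outside.

Once the background is negligible, measure the reversal potentials, correct them for liquid junction potentials, and put those values into your calculation.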